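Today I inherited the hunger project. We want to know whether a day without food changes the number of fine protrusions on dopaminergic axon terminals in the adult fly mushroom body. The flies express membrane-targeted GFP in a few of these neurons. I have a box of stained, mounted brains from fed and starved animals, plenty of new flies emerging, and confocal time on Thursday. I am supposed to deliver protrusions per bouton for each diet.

I must take the counts from freshly dissected, unfixed brains. In the fly's s-LNv clock neurons, fixation removes the many thin filopodia on boutons while leaving the arbor looking sound. That evidence does not cover my cells, but a similar loss could hide a hunger effect, and brighter staining would not undo it.

On Thursday I will alternate fed and starved flies at a matched time of day. Each brain goes into saline on poly-lysine glass, under a coverslip on spacers. I will record native GFP with a water-immersion lens at low power, aiming to finish about 15 minutes after dissection. Repeated pilot stacks will tell me whether beading starts sooner.

Both diets need the same reporter, copy number and temperature, since membrane labels and temperature may themselves alter remodelling. I will score coded files, with one value per brain.

The old slides can still give me arbor spread. To trust them for protrusions, I would need to image identical terminals before and after that fixative and divide the fixed count by the live count, separately for each diet.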